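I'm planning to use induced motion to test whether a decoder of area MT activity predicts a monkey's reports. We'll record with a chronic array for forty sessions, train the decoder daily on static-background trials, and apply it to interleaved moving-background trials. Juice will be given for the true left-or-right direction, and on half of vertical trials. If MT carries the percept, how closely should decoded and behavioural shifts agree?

Only one of your two measures is directly paid for its answers. Where a report is rewarded over a long period, the rule converting sensation into choice moves toward whatever earns most, so the report can part company with the sensation.

Your decoder never learns that moving backgrounds cause errors. The monkey does, since they lose it juice mainly on one side of vertical, whatever happens at vertical itself. I'd expect the best agreement early, followed by a shrinking behavioural shift over some weeks, even if MT represents the percept perfectly. You might wrongly decide that MT exaggerates the illusion.

To make the comparison fair, remove the profit in compensating before you introduce moving backgrounds. Fit choices from all backgrounds together, separating a common decision bias from each background's perceptual shift, with static trials anchoring zero. Use informative priors, refresh the fit after each trial, and reward "right" only for directions beyond the estimated shift, and "left" otherwise. Keep both the decision bias and the neural data out of that boundary. Then compare the decoder with each day's final perceptual estimate, checking that the gap doesn't grow across sessions.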